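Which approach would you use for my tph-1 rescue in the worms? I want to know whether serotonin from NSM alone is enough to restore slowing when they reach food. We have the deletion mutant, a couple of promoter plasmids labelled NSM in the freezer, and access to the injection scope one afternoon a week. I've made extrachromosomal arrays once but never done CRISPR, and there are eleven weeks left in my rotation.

I'd use extrachromosomal arrays, since you've made them before and can have lines within a month. Single-copy insertion gives steadier expression, but is better left for publication.

1. In weeks 1 and 2, sequence both plasmids. Prefer the short, NSM-specific tph-1 promoter, since the long one includes ADF and HSN, and ceh-2 labels other pharyngeal neurons. Clone tph-1 cDNA with SL2::GFP behind it. Meanwhile, confirm you can distinguish mutant from N2 in your assay.
2. In weeks 3 to 5, inject 20 mutants per session at about 20 ng/µl, with a red coelomocyte marker and filler DNA to 100 ng/µl. Avoid rol-6, which ruins locomotion assays. Keep three independent lines with GFP only in NSM.
3. In weeks 6 to 9, film young adults reaching the lawn, comparing N2, mutants, transgenics and their array-negative siblings. Aim for 20 to 30 each over three days, with identical lawns and food deprivation. Plot speed aligned to encounter, because mutants still slow eventually. Checking fluorescence afterwards keeps you blind and catches mosaics.

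That leaves two weeks spare. Inject a full-promoter tph-1 construct alongside as your positive control: if only that rescues, try ADF and NSM together. Before cloning, check the CGC and ask the Flavell lab about existing NSM rescue strains, which could save you a month.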